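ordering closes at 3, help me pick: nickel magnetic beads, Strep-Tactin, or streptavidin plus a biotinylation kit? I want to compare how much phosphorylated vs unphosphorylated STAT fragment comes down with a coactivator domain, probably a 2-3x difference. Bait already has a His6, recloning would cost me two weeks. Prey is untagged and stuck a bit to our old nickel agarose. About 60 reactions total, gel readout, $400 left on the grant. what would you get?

Get streptavidin plus biotinylation. Strep-Tactin means recloning, and your prey already sticks to nickel. Also, if your STAT fragment dimerizes when phosphorylated, it could bridge two His-tagged baits and help them survive imidazole washes, skewing a 2-3x comparison. Streptavidin holds the bait either way.

I'd order:

1. Streptavidin agarose, about 1 ml of settled resin. At 10 µl per reaction, that covers 60 plus pilots. Magnetic beads are easier to wash, but enough capacity for stained gels could break your budget.
2. A small pack of NHS-PEG4-biotin, usually cheaper than a full kit.
3. A few spin desalting columns with a cutoff below your bait's size, unless you can borrow some or dialyze.

That should be near $400, so check the total with shipping.

When it arrives:

1. Exchange the bait into PBS or HEPES at pH 7.5, free of Tris and imidazole. Label with a 3-fold molar excess of freshly dissolved reagent for 30 minutes at room temperature, quench with Tris and desalt thoroughly, since free biotin blocks the beads.
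2. Load one batch of beads at 2 to 5 µg bait per reaction, wash, then split it so both STAT forms see identical bait.
3. Pilot about 0.3, 1 and 3 µM prey with no-bait blanks for both forms, and choose a concentration below saturation, which would hide your difference. Add phosphatase inhibitors if either prep is crude.
4. Wash three times quickly with 150 mM NaCl and 0.05% Tween-20 in your buffer, then elute in SDS and quantify against input lanes. Boiling releases streptavidin at about 13 to 15 kDa, so check that it won't overlap your bands.

The main risk is labeling a lysine in the binding site, so label only part of your stock. If binding suffers, use less reagent. If you already know the interface depends on lysines and there's a free cysteine elsewhere (not a zinc ligand, as in CBP/p300 TAZ domains), order maleimide-biotin instead.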